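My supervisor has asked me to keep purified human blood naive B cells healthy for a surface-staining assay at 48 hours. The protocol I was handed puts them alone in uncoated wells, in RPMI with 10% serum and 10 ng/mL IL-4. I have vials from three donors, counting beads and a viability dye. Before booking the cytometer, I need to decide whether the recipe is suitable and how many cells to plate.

I'll keep the IL-4 and follow the protocol as written. It is a well-established survival factor for resting B cells, which is the job it has here.

I would hesitate if I were expanding these cells on CD40L fibroblasts with IL-21. In that setting, even a little IL-4 can lower viability and yield, and feeders with high CD40L make matters worse. I would then omit it, or use plenty of low-expressing feeders if IgE were required. My cells, however, sit alone for two days with IL-4 as their only added cytokine. They receive neither feeder CD40L nor IL-21, so that concern does not apply.

That leaves an ordinary short culture.

1. I'll thaw each vial quickly, wash the cells in warm medium and count the live ones, keeping donors separate.
2. I'll work out how many cells the staining panel and its controls require. IL-4 alone will not drive appreciable division, so I'll initially plate about twice that number to allow for death and washing losses.
3. I'll resuspend at about one million live cells per mL in the stated medium, then dispense 200 microlitres per well into a 96-well plate, with replicates for each donor.
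4. I'll incubate for 48 hours at 37 °C with 5% carbon dioxide.
5. I'll take an aliquot for bead counting and viability, then stain the remainder and gate on live single B cells.
6. I'll calculate recovery as live cells harvested divided by live cells plated. For later runs, the required harvest divided by that recovery gives my starting number.

IL-4 raises surface markers such as CD23 and MHC class II, so I'll use the same dose throughout and record it with the staining results. I can book the cytometer for two days after the thaw.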